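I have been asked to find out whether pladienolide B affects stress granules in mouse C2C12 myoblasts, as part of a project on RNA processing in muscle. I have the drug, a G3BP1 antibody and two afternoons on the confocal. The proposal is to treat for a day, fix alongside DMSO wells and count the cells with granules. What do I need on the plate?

I need stressed wells, since resting cells have almost no granules to lose. In human U2OS cells, prolonged pladienolide B nearly abolishes arsenite-induced granules, so I should check for that in myoblasts. I'll run DMSO and drug, each with and without arsenite (0.25 mM, final 30 minutes), adjusting the arsenite until most controls respond. Consistently fewer or smaller granules will mean suppression. Splicing inhibitors can also produce lookalike puncta, as madrasin does. If the drug alone gives dots, I'll check eIF3b, eIF4B, RPS6 and sensitivity to cycloheximide and ISRIB before naming them.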